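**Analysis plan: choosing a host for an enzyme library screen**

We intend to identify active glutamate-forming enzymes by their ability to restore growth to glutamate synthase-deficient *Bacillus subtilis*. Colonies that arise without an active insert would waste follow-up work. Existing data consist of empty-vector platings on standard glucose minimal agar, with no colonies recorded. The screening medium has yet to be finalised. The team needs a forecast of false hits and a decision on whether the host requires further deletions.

**Rationale.** The forecast depends chiefly on measuring host escape across ammonium concentrations. The host can bypass its deletion through aspartase and aspartate transaminase, but this inefficient route needs far more ammonium than standard agar provides. The existing zeros could therefore approve a host that escapes readily once nitrogen is increased to support weak library enzymes.

**Procedure.**

1. We will compare standard glucose agar, agar with 134 mM ammonium sulphate, standard agar plus 74 mM urea, and agar with both increases. Any proposed screening medium will also be included. This comparison takes priority over larger platings.
2. Independent empty-vector cultures will be washed, plated at about 10⁷ cells per plate, and counted through at least eight days at 37°C.
3. For each medium, forecast false hits will equal colonies per viable cell plated multiplied by the cells to be screened, at matching density and incubation time. This is not a mutation rate, since parental cells might divide on the plate. Zeros will be reported as detection limits for that medium only.
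4. Early and late colonies will be kept on LB with glucose to protect fumarase mutants. Sequence analysis will cover *ansR*, the fumarase gene and the rest of the genome, including read depth for amplifications.
5. Mutations will be reconstructed alone and combined, with growth rates measured against the wild type at about 0–300 mM ammonium. Growth of a reconstructed strain on standard agar will not count as evidence that this agar reveals escape.
6. The most productive selection will be repeated in a host that also lacks aspartase. An osmotically matched control will test whether solute concentration alone affects recovery.

**Decision.** If suppressors arise at high nitrogen and disappear with aspartase deleted, we will adopt the double-deletion host. If they persist, we will identify their route first. Approval will cover only the concentrations tested, and any later nitrogen increase will require retesting.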